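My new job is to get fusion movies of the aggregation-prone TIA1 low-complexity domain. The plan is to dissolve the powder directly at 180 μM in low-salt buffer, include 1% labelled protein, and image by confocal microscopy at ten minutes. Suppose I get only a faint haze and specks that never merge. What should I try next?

My instinct would be to add protein, but I'd be judging a clump-forming material from one high dose. Such things can have an upper limit to their useful range as well as a lower one. There's the oily peptide that inhibits bacteria on agar at small loads and, inexplicably, leaves no zone at large ones.

My specks could be that blank well. If so, I'd mistake an excess for a shortage, overestimate the saturation concentration, and move further from fusion with every milligram.

The TDP-43 domain can behave just so, giving smaller, nonfusing droplets and weaker turbidity when concentrated. I can only suspect it of TIA1, so I'll dilute to 90 and then 45 μM with the same buffer, watching each for several minutes. Bigger droplets or a thicker haze would point to overshoot. Then I'll make fresh twofold steps upward from the lowest concentration that gives droplets, at equal pH and age, and film wherever contacts merge most often.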